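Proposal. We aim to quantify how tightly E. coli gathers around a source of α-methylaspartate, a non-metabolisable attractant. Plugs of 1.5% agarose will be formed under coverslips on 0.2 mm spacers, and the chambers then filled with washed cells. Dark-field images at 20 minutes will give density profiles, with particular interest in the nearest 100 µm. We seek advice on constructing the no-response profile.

Review. Consumption of the attractant is the customary worry, but this analogue isn't metabolised. More consequential is that the measurement lies against a surface which precedes the suspension. Filling probably leaves the liquid hugging such a surface unexchanged, so early occupancy depends on mobility as well as preference.

A no-response profile made with non-swimmers would remove both at once. They diffuse roughly a thousand times more slowly than swimmers spread, so expect hardly any beside the plug, and bulk density only farther out. Normalising to them would manufacture a sharp peak at the edge, and the gathering would seem tighter than it is.

Build the profile from cells that swim but have nothing to respond to. Use both the parent with buffer-only plugs and a motile mutant lacking the Tar receptor with attractant plugs. Both should be roughly flat. Photograph opposite sides of about four independent plugs per condition at the same 20 minutes. Measure from the agarose boundary, which need not be where cells begin, in bins of at most 10 µm. Scale each profile to its far plateau, then express accumulation relative to these motile controls.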